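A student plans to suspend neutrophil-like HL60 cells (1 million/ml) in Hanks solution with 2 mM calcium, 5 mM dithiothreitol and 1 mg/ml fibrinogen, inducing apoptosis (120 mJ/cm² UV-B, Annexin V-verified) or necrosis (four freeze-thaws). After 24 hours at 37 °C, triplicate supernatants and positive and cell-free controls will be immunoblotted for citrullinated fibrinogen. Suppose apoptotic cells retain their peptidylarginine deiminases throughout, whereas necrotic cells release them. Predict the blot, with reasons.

I start with where enzyme and substrate can meet. Fibrinogen is outside the cells and cannot freely cross an intact membrane. Freeze-thawing releases the deiminases into 2 mM calcium, enough to activate them, while DTT keeps their catalytic cysteine reduced. The apoptotic cells keep their enzymes inside. Secondary necrosis would ordinarily concern me over 24 hours, but the stated retention excludes that leakage.

Could UV damage to the enzymes explain a negative lane instead? This dose readily triggers apoptosis through DNA damage, but is unlikely to inactivate most of a protein population. Even if it did, enzyme that never reaches fibrinogen gives the same result whether active or damaged. Freeze-thawing some irradiated cells would confirm that activity remains.

Then I follow the product to the blot. Citrulline is stable, but released proteases could cut the fibrinogen, and reduction could leave some aggregated in the pellet. Those losses could weaken or shift the bands. To erase the contrast, though, they would have to remove nearly all detectable epitope. With only a million cells per ml and 1 mg/ml substrate, roughly 10 µg per lane, partial loss seems likelier, and a total-fibrinogen blot would show its extent.

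I predict citrullinated fibrinogen in all three necrotic supernatants, within the roughly 48–70 kDa chain region according to the antibody's specificity, possibly with smaller fragments. The positive control should stain, while the apoptotic supernatants should resemble the cell-free control, with little or no signal, because their enzymes never reach the substrate.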